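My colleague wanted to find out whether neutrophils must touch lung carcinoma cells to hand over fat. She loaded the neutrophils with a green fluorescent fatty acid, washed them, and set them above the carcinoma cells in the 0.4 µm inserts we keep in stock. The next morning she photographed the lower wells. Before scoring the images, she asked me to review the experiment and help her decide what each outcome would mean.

The usual first move is to score bright wells as secretion and dark wells as a need for contact. Only the first reading is safe, given proper controls. Dark wells could also mean that the lipid left in vesicles or droplets too big for the pores.

My review therefore asked for a repeat with unfiltered conditioned medium beside the inserts, using equal cell ratios. She should let washed, labeled neutrophils release material into dye-free medium for about a day, then pellet them at 300 × g for five minutes. The supernatant, including any floating fat, should be inspected for stray cells and go straight onto recipients for imaging at 6 and 24 hours. Our habit of sterile-filtering and freezing supernatants could defeat the purpose. She also needs a final-wash control and confocal confirmation that the label is inside.

Bright recipients in that arm would rule out a contact requirement. Dark insert wells alongside them would hint at a bulky carrier, although support for that interpretation is slim. Filtering an aliquot at 0.4 µm and imaging isolated particles would test it.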